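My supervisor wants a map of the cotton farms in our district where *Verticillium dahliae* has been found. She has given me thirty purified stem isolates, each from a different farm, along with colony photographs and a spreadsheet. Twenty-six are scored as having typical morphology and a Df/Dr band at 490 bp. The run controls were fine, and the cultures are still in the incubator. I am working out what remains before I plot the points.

A map drawn straight from the spreadsheet could mark farms whose isolate is really *Gibellulopsis nigrescens*. That fungus shares cotton as a host, passes a casual look and can amplify with Df/Dr at exactly the expected size. With one culture per farm, each wrong name becomes a wrong point.

Most calls may well hold, but the error rate is poorly known, and spot checks would not locate every mistake. Every isolate I plot must have its own ITS1/ITS4 sequence. Comparing those with the spreadsheet will also show how our screen performs.

Once I have clean reads, I will combine them with verified references covering *G. nigrescens* and the ten *Verticillium* species, align them, even up the ends and bootstrap a tree rooted on *Gibellulopsis*. Uncertain placements get actin or elongation factor 1-alpha sequencing.

A farm earns a confirmed point when its isolate falls with *V. dahliae* and lacks the 310 bp A1f/A1r band beside a successful positive control. That last check removes *V. longisporum* A1/D3, which ITS cannot separate. Any earlier draft must say presumptive.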